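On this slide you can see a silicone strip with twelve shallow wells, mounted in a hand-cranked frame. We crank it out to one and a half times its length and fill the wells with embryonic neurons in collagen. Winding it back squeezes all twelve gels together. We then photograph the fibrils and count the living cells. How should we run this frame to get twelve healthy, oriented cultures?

Fill quickly, and wind back when fibrils are just appearing, roughly five minutes after loading at room temperature. Incubate afterwards. Each well has its own clock, so use a multichannel pipette. You might prefer to wait for solid gels, reasoning that round neurons have no processes to break. Yet squeezing set collagen can leave most of them dead three days later, despite a reassuring two-hour stain. The identical squeeze, delivered early, orients fibrils and spares cells. The latest safe moment is unknown, so check your first-filled well against unstretched gels on day three.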